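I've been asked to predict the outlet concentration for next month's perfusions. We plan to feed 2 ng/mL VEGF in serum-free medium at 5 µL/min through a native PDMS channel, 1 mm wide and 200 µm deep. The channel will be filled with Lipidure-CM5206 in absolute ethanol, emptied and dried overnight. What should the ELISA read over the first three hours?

Any prediction assumes the coating stays put, so what holds it there? Nothing in this procedure bonds it chemically. A polymer can also hold on by tangling into the material beneath, but that needs a solvent that opens the material up. Otherwise it probably just lies on top.

Ethanol barely swells PDMS, and we have very little VEGF to spare. I should therefore expect a reading below 2 ng/mL, especially early on, though I can't say how far below. It would be easy to blame that shortfall on degraded stock.

What is known for albumin is that PDMS coated with this MPC polymer from ethanol can bind about as much as bare PDMS. A chloroform-rich solvent gives blocking that lasts through ethanol washes and heat sterilisation, probably by letting the chains embed. I'll propose 0.5 wt% polymer, or 71 mg in 1 mL ethanol plus 9 mL chloroform, handled in the hood with glass and PTFE. I'll try a short contact time on a spare, dry until size and mass settle, and compare inlet with outlet VEGF before promising a number.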